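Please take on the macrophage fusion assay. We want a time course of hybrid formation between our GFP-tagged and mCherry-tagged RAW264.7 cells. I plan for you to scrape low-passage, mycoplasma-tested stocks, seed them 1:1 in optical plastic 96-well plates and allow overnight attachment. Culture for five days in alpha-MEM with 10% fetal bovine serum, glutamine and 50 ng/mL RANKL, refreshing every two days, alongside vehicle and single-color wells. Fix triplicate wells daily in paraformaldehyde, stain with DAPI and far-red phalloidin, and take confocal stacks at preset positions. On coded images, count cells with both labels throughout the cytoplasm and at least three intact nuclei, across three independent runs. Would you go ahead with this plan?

Macrophages eat their neighbors, so the first risk is that engulfment could pass for fusion, especially since scraping leaves fluorescent debris. mCherry also survives in acidic lysosomes better than GFP, which can leave red spots inside green cells. Your requirement for both labels throughout the cytoplasm and at least three intact nuclei should exclude those cases. Overlapping cells could mimic hybrids as the wells become crowded, but confocal stacks with phalloidin outlines should separate them.

The surface and medium could also influence fusion. RAW264.7 cells generally form osteoclasts well on culture plastic in alpha-MEM with serum and this RANKL dose, and vehicle wells will reveal spontaneous fusion. Feeding may prompt bursts of fusion by replenishing RANKL, but the schedule is fixed across runs. Paraformaldehyde can dim fluorescent proteins and add background, though both labels normally remain readable, and single-color wells will show autofluorescence and bleed-through.

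Daily fixation has another consequence if several time points share a plate. Paraformaldehyde solution releases formaldehyde vapor, which can spread beneath the lid and dissolve in neighboring live wells, particularly if residue goes back into the incubator. Later wells would receive repeated exposures just as fusion should accelerate, at roughly days three to five. Reduced fusion or cell death could then look like a biological plateau or decline. Vehicle wells would not reliably reveal this, because they barely fuse anyway.

I would go ahead with one precaution, which is to seed a separate plate for each fixation day, each with its own vehicle and single-color wells, and fix it away from the live cultures. I am unsure how large the vapor effect would be, but it would be confounded with time and is cheap to avoid. I am fairly confident in the rest of the plan.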